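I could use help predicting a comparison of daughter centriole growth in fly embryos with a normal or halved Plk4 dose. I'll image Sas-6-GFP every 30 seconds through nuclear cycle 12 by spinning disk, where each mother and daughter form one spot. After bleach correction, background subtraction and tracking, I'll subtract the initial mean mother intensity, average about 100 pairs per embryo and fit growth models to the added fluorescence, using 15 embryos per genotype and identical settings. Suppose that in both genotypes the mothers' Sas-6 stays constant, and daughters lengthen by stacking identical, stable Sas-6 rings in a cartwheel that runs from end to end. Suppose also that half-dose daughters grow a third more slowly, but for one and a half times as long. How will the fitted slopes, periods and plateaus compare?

The main thing to consider is whether the brightness of an unresolved spot can stand in for daughter length. It would fail if mothers gained or lost Sas-6, if daughters packed it differently between genotypes, or if the cartwheel occupied only part of the daughter. Your assumptions exclude all three. The mother contributes a constant that you subtract, and each new ring adds a fixed amount of Sas-6 and a fixed length. Light from the two centrioles adds whether or not you resolve them, and both are small enough that growth will not carry appreciable signal outside your measurement region.

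Bleaching deserves a thought because the half-dose daughters grow for longer, so they have had more exposures when they reach their plateau. However, only the error left after correction matters. It would have to approach tens of percent over those few extra minutes to rival the slope difference you propose, whereas a reasonable correction should leave much less. Base that correction on a signal that is not itself growing, so that it does not flatten the rise.

The prediction then follows from rate multiplied by time. If normal daughters add fluorescence at rate r for a period T, they plateau at rT. Half-dose daughters add it at two thirds of r for 1.5 times T, which also gives rT.

You should therefore expect the half-dose fits to show about two thirds of the normal slope, a growth period about 1.5 times as long, and the same plateau, reached later. Under your assumptions, those equal plateaus mean equal final daughter lengths, with the longer growth period compensating for the slower rate.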